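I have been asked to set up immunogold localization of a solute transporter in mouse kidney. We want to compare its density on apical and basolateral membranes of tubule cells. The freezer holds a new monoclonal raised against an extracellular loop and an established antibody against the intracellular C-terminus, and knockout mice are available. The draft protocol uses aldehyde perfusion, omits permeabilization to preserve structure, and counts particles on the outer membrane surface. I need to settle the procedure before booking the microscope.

The draft assumes that the immunogen tells me where gold will land. I know of an exception: K57/1 was raised against an extracellular loop of Kv4.2, yet specifically labels the cytoplasmic side in aldehyde-fixed rodent brain. That evidence is qualitative, the cause is unknown, and other antibodies need not follow it. Still, if ours did, this protocol would miss the signal or reject it as background. I need to establish the side before writing any counting rule.

1. I will look for images made with this exact monoclonal in similarly fixed tissue and trust them over the topology diagram.

2. I will run a permeabilized pilot. My starting point is 4% formaldehyde, 0.05% glutaraldehyde and picric acid, followed by sucrose cryoprotection and freeze-thawing. Kidney may need adjustments.

3. I will score particles on both sides of the membrane, using only clean cross-sections. This matters most, because a one-sided count cannot reveal that I chose the wrong side. Parallel sections will get the C-terminal antibody so that I can compare side and distribution.

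4. I will confirm with a technique that has different weaknesses. Peroxidase product diffuses, but it shows the labeled compartment. SDS-digested replicas avoid penetration limits and separate the leaflets. Cytoplasmic epitopes normally label their protoplasmic face and extracellular epitopes their exoplasmic face, and I will search both.

5. I will process knockout kidney identically, using an independent marker to find the same tubule segment. Inner labeling is acceptable if it disappears there and matches the C-terminal pattern. That shows dependence on the transporter without identifying the epitope bound.

6. I will base the apical and basolateral counts on the observed side. If we later pair antibodies that label opposite faces, we will need matched complementary replicas.

My summary diagram will distinguish the predicted epitope from the observed gold. Whichever side is labeled, I will draw no conclusions about native topology or binding to living cells.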